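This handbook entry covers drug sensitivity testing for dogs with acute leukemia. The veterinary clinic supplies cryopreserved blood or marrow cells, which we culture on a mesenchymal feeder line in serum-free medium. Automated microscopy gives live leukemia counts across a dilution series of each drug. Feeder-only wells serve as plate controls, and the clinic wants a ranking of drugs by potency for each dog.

The feeder-only controls never meet leukemia cells, so they can look perfect while cocultures peel. Human leukemia cells added in fresh serum-free medium can pull feeders into uncountable clumps, and canine cells might do likewise.

1. Rinse spare feeder dishes with PBS at roughly 70% confluence and give them assay medium for three days. This conditioned medium makes detachment less likely.
2. Plate washed feeders in fresh assay medium the day before thawing, so that wells need no medium change.
3. Centrifuge the conditioned medium to remove stray feeders, and immediately suspend the thawed cells in it, undiluted.
4. Gently add one volume of suspension to the two volumes in each well, so that one third is conditioned.
5. Allow 24 hours before dosing and another 72 before imaging. Examine cocultures at both times, and repeat heavily detached screens because their rankings are unreliable.
6. Test several dogs' samples with and without conditioning, since the evidence is slim and concerns human cells on one feeder line. Potencies should match wherever both layers survive.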